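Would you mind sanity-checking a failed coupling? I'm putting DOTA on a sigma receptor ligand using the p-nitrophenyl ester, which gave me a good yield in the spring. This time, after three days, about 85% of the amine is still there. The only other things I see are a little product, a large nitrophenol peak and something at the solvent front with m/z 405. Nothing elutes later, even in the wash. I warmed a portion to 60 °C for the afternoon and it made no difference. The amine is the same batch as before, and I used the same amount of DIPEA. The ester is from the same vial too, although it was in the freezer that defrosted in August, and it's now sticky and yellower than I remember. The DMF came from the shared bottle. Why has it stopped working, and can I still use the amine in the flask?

Your ester has almost certainly hydrolysed, and yes, the amine should still be usable. The m/z 405 peak is free DOTA, and a sticky, yellower solid fits moisture getting in during the defrost and releasing nitrophenol. With no active ester left, heating couldn't help. Wet DMF may have contributed, but is the less likely culprit.

1. To confirm, dissolve a speck of ester in dry DMSO, dilute into acidified acetonitrile and water, and inject immediately. Mostly nitrophenol and 405, with little 526, condemns the vial. Mostly 526 points to the DMF.
2. Get fresh ester and anhydrous DMF either way. Warm the vial before opening, and freeze it in single-use portions with desiccant.
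3. Try a tenth of your mixture with 2 equivalents of fresh ester and about 5 of DIPEA overnight. If it converts well, treat the rest likewise, including the heated portion if its trace matches.
4. If it stalls, the mixture is probably too wet. Recover the amine by prep HPLC or C18 cartridge, keeping the product too. Dry it thoroughly and repeat your spring conditions, with extra DIPEA if it is now a TFA salt.

Don't add HATU to rescue the flask, since free DOTA can couple through several arms. Keep the mixture capped at −20 °C while you wait for the new ester.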